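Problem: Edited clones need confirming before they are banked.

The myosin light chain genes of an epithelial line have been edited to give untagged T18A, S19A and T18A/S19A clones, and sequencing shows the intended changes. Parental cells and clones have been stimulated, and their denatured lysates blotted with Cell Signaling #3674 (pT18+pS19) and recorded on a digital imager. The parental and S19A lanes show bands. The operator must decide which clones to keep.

A phosphate on T18 alone is enough for #3674 to detect S19A on an immunoblot. Bands in parental and S19A lanes, with blank T18A and T18A/S19A lanes, are thus the expected result. Rejecting every positive clone as incompletely edited could cost you good S19A lines.

To resolve the question, count the phosphates:

1. Run parental and clone lysates on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2.
2. Wash the gels in transfer buffer for 30 minutes with 2 mM EDTA and 15 minutes without, then transfer.
3. Probe replicate membranes for total light chain, for pS19 and with #3674.
4. Keep S19A clones whose #3674 signal lies at the one-phosphate level and which lack pS19. A two-phosphate band suggests remaining unedited light chain, possibly another isoform.

Do not let immunofluorescence or earlier tests on parental lysate overrule this result. Both can suggest that the antibody requires two phosphates, so judge it separately for each mutant and technique.

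The evidence comes from introduced constructs in endothelial cells. Your Phos-tag blots will show whether it extends to these clones, where weak T18 phosphorylation could leave little signal.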